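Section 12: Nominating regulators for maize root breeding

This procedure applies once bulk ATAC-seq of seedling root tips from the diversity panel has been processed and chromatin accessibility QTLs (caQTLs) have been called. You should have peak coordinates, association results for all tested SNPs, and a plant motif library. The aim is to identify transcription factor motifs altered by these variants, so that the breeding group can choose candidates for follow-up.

1. Obtain single-cell ATAC data from maize root tips of matching age. Any line will serve, because it only defines regions.

2. Build region sets for each cell type, with shared regions separate. Testing all peaks together can bury an endodermis factor among unrelated variants.

3. Draw both caQTLs and tested, non-associated controls from within each set. Never skip this, because outside controls make ordinary motif content resemble a genetic effect.

4. Subtract the less accessible allele's motif score from the more accessible allele's. Count absolute differences above 2 as altered, and vary this cutoff because scales differ.

5. Run Fisher's exact test on alteration against caQTL status. Correct across all motifs and sets, since each pairing is another test, and merge similar motifs to avoid overcounting factors.

6. Also test all peaks together, which captures broadly acting factors.

7. Confirm that each hit's regions are open where a candidate factor is expressed. Support for this procedure is narrow and comes from outside plants, so seek binding or perturbation evidence before recommending a target.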